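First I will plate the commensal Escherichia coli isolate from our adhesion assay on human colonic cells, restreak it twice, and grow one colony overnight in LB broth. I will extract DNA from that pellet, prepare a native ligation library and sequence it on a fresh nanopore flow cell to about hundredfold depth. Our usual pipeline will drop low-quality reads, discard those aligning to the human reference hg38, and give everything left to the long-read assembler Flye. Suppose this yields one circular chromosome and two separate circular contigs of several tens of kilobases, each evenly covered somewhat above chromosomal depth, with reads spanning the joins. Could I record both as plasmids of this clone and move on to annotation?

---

Could anything from the adhesion assay reach the assembly? Human cells cannot grow on the plates, and two restreaks followed by an overnight culture dilute their DNA to almost nothing. The obvious human circle, mitochondrial DNA, is only 16.6 kilobases and would be removed by the hg38 filter anyway. Repeated colony picking also makes a second bacterium unlikely, and a fresh flow cell carries no previous library.

Might the filter remove something that matters? An occasional bacterial read could align spuriously, but losing reads would produce dips or breaks. It would hardly create two evenly covered circles. Ligation libraries can underrepresent small plasmids, since an unbroken circle has no ends for adapters, but that concerns the completeness of the inventory and takes nothing away from these two.

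Could Flye have closed a chromosomal repeat into a false circle? A tandem duplication can supply reads across an apparent join, as can an excised prophage. In either case, though, the sequence also belongs to the chromosome, so long reads at hundredfold depth should connect it to chromosomal flanks. I would then generally expect a connected repeat or a region of raised depth within the chromosome. Here the chromosome closes and both circles stand apart. A prophage that persists as an independent circle is itself a plasmid, and annotation will show its phage genes.

Does the abundance fit? Depth somewhat above the chromosome implies roughly one to a few copies per chromosome, which is just what plasmids of this size usually maintain. Trace contamination should lie far below that, while reads spanning the joins show that the closures are supported by actual molecules.

Yes, I would record both as plasmids of this clone and proceed to annotation. The purified culture, separate closure and plausible copy number agree, and I am confident that this is the right working assignment.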